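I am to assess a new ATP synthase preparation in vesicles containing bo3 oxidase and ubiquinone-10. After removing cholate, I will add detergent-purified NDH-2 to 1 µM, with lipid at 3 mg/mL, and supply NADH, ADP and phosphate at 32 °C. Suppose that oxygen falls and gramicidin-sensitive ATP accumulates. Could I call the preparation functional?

An enzyme is going onto finished membranes, where apparent activity might conceal a failure downstream. Antiviral particles can similarly give normal counts yet protect poorly, probably because some lack their interfering RNA. With ETF:QO, late addition at 0.5 µM or above lets electrons flow while impairing ATP synthesis, probably through proton leak, which is why it goes in before detergent removal.

That problem needs an addition that harms coupling. Mine is NDH-2, which supports ATP synthesis when added at this concentration, and I will be measuring the final product anyway. I could call the synthase functional. I will add NDH-2 to the finished vesicles and report the ATP output as usual.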